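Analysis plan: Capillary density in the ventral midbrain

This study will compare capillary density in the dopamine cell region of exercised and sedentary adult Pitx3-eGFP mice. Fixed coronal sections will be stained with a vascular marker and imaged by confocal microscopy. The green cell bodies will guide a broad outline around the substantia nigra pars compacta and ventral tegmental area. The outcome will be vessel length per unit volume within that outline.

Regions will be defined from GFP without an additional dopamine marker. Virtually all TH-positive neurons in the adult midbrain express the reporter, making it a suitable guide to their territory.

Further identification would be needed if green cells were to be sorted and combined into a dopamine expression profile. After papain dissociation, about a quarter of such a pool can be non-dopaminergic, and its subtype shares can differ sharply from tissue estimates. Here the label serves to bound a region in sections. The outcome does not depend on the transmitter identity of each cell inside it, so TH-negative green cells need not be excluded.

An analyst blinded to group will draw outlines at matched coronal levels with the vessel channel hidden. Vessels will then be segmented using common settings, and their total length will be divided by the sampled volume to give one value per mouse. Groups will be compared with the mouse as the experimental unit, using the GFP-defined regions as drawn.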